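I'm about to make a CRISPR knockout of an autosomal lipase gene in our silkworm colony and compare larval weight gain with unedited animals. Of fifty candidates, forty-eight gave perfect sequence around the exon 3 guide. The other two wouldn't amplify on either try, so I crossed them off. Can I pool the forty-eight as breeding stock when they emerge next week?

Pooling now could put natural knockouts in your control group and understate the lipase's effect. Your two failures may lack exon 3 on both chromosomes. Animals lacking it on just one would sequence perfectly from the remaining copy.

First, rerun the failures for exon 3, a neighboring exon and an unlinked control. If the control works and the target still fails, map the gap and confirm it by sequencing cDNA between flanking exons.

If both are deletion homozygotes, q is roughly √(2/50) = 0.2. Random mating then predicts 2q(1−q), or about a third of the colony, to be carriers. Crossing off two animals would leave most deleted copies behind.

The essential step is to demonstrate two copies in every breeder of either sex. Validate a digital PCR assay for exon 3 against a single-copy autosomal reference, keep animals near 1, and exclude those near 0.5. Mate them in single pairs, and check offspring copy number and growth before pooling. Later, verify that apparently homozygous edited larvae have two copies and two parents carrying the edit.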